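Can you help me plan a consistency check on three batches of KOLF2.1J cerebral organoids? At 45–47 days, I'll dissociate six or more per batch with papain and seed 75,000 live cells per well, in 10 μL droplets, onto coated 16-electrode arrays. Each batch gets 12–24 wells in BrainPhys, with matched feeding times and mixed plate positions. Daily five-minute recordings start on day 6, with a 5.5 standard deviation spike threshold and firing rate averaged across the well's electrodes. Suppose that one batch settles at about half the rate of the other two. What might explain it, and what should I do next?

I'd first ask what goes into that average. It equals the fraction of electrodes that are active multiplied by their mean rate, so poor coverage could mimic slower firing. To explain a halving, though, one batch would need something like seven active electrodes where the others have fourteen, consistently across 12–24 wells. A 10 μL droplet holding 75,000 live cells gives thousands of cells per square millimetre, which should cover the array well, and occasional misplaced droplets would mostly add scatter. It would take batch-wide clumping or peeling, which should be visible. Silent electrodes under a healthy cell layer may instead reflect fewer active neurons, which is part of the inconsistency I want to measure.

I'd also wonder about the dissociation, since wells from one pooled suspension share its history. Counting live cells corrects for immediate death, but not for papain or trituration damage that appears later. That could plausibly give a twofold difference, although a stable plateau with healthy coverage would make it less likely. Matched feeding and mixed positions leave little room for medium timing or edge effects.

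My leading explanation is therefore a real difference in the cultures' cell composition or maturity. At 45–47 days, organoid batches from one line can differ considerably in regional identity and in their proportions of neurons and progenitors, so equal cell counts needn't contain equal numbers of firing neurons.

Next, I'd keep the planned average, add active electrode counts (at least five spikes a minute), rate per active electrode and bursting, and inspect the wells. Bare electrodes would send me back to plating. With similar coverage, I'd record for another two or three weeks to see whether the batch catches up, and stain for MAP2, SOX2, FOXG1, GABA and GFAP. If the gap recurs in a separate dissociation at matched age, I'd flag the batch as functionally different.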